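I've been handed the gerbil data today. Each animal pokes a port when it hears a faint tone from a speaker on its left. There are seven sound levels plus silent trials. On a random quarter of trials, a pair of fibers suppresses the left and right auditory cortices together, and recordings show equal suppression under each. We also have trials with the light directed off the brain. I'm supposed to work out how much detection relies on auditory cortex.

Could the manipulation itself tilt the answers? That can happen when only one hemisphere is silenced, favoring "no" for stimuli opposite it and "yes" for stimuli on its own side. But these fibers suppress both hemispheres equally, so there is no one-sided imbalance to remove.

I'll make the ordinary comparison, then. I'll fit logistic curves for suppression, off-brain light and laser-off trials, and take the loss of slope as the sensory cost. Labs disagree about these effects, so I'll check our own false alarms as usual. I need no extra conditions.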